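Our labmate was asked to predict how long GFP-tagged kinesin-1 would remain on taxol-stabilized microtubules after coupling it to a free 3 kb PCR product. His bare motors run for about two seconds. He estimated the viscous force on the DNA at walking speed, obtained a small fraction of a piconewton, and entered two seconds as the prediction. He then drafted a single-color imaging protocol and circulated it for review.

The force calculation is sound, but the prediction is probably low. Slowly diffusing DNA keeps a detached motor nearby, where it can likely rebind too quickly to see. Without tension to produce a backward slip, consecutive runs merge. He should expect roughly 35-50% longer, approaching three seconds, and allow for a mean of four. He should also label the DNA separately, fit colocalized and bare runs with the same minimum duration, and bootstrap their ratio. The size and mechanism remain uncertain, so he should check that shorter DNA weakens the effect.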